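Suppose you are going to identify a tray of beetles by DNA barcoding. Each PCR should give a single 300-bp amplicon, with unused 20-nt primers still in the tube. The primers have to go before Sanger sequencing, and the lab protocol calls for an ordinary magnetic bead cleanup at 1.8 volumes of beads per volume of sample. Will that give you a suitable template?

Start by asking how long the molecule you want to keep is. Standard SPRI beads let you down when both it and the contaminant lie below 100 nt. If we wanted to part a 58-nt strand from a 37-nt one, we would hold PEG at 7.5% and add just enough isopropanol to capture the longer strand while most of the shorter stayed dissolved.

Our beetle amplicon, though, is 300 base pairs long. It binds efficiently under ordinary conditions, and the primers stay in the liquid. This is exactly the separation that the standard protocol was designed for, and there is no cutoff to adjust.

So add 45 µl of beads to a 25 µl PCR, mix, and wait five minutes. Stand the tube on the magnet and remove the cleared liquid. Wash twice with fresh 80% ethanol, let the pellet dry briefly, and elute in water. Measure the concentration so that you can supply the amount the sequencing service requests. For these samples, follow the lab protocol as written.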